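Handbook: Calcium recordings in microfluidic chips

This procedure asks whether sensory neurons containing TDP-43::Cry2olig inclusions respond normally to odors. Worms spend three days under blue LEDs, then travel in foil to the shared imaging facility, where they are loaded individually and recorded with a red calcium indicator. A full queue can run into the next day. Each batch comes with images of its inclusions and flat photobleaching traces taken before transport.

1. Stagger illumination so that each group comes off the LEDs just before loading, and initially finish within six hours. Inclusions that are immobile at six hours can dissolve by about twelve, so late recordings may sample neurons without them. Flat bleaching traces only exclude rapid exchange.
2. Measure persistence in your strain after 0, 1, 6, 12, 16 and 24 hours in foil. Laboratories disagree about reversal, and higher expression may delay it.
3. Use new worms at every point, with Cry2olig-only animals in parallel. Blue imaging light can renew clustering, and even the tag alone can be temporarily immobile after long induction.
4. Count inclusions within 20 micrometers of the soma along the neurite. Divide the excess over age-matched unlit worms by the excess at time zero, and book recordings while this fraction stays near one.
5. Inspect siblings at each session. Empty neurites and mainly nuclear fluorescence in intact cells mark a recovery experiment, in which weak responses may reflect past injury.
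6. Record unlit fusion animals and illuminated Cry2olig-only animals too, because either condition can affect neurons.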